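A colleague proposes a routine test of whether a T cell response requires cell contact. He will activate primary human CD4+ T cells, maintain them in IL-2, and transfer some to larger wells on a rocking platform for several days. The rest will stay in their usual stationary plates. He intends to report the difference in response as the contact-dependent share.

The proposal needs a stationary plate identical to the rocked one, plus staining for CD25 and ICAM-1. Both proteins can decline in rocked cultures despite IL-2, and the larger wells may contribute. If the response relies on either, his subtraction could inflate the share due to contact. Laboratories disagree on the shift, so he should measure it locally.

For about three donors, he should split one activated culture each among the two matching plates and his usual format, keeping volume, density and feeding equal in the matched pair. Rocking should reduce aggregates without harming viability. He can stain at the split, around 48 hours and at readout, recording live-cell intensity as well as percent positive. The mean and spread of log2(rocked / stationary intensity) in untreated cells will guide final donor numbers.

If both markers prove stable across all arms, he can keep his comparison and note that. If only well size matters, he should match plates. If motion shifts either marker, he should describe the result as potentially combining agitation, cell state and contact.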